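"This protein belongs in the chloroplast's fluid interior" is a tempting reading of an image from dark-incubated leaf cells. Yet a protein destined for the internal membranes can stall in that fluid, probably because its last step requires the proton gradient generated by light.

"This protein does nothing at the membrane" is equally tempting when the drug rapamycin is used to tether tagged DAAM1 there. Most of it never arrives, probably because it clings to actin. Both readings treat a correct address as a completed journey.

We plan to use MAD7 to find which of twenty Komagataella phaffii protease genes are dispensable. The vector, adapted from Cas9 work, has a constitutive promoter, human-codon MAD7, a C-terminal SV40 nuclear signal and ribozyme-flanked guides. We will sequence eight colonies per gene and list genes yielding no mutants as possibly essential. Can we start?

A negative result is again being trusted without evidence that the protein reaches its workplace.

| Protein | Destination | False conclusion |
|---|---|---|
| Chloroplast protein | Internal membranes | It is soluble |
| DAAM1 | Cell membrane | It is inactive |
| MAD7 | Nucleus | Its target is essential |

With SV40, MAD7 averages only about 4% disruption in this yeast, possibly owing to weak import, though a toxic excess in the nucleus could also explain it. At that rate, eight colonies will miss a dispensable gene about seven times in ten.

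The host's Set7 signal can raise efficiency more than tenfold, so settle the construct first. Combine each signal with several coding sequences, since host optimization alone can destroy editing and depress transformant yield. Target GUT1, record yields, and test 40–70 colonies per construct on glycerol. Check the winner at other loci, then use at least two guides per protease, treating failures as unresolved.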